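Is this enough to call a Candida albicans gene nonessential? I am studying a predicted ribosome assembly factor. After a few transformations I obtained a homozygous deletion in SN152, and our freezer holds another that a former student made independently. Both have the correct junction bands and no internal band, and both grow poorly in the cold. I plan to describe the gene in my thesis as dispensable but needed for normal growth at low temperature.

A null colony comes from a cell that survived both the editing and the absence of the gene. In a heterozygous strain, those survivors may be cells that also lost heterozygosity across much of a chromosome. The same filter acted on your predecessor's transformation, so agreement cannot establish dispensability or explain the cold sensitivity. How widespread this is remains unclear, but you can check your strains.

Obtain genome sequences for both nulls, their immediate parents, and single-allele and unrelated edits made by the same technique. At each parent's heterozygous sites, divide alternate reads by total reads and display the values along the chromosomes. Look for blocks that go from one half to zero or one, including short ones flanking the gene. Estimate copies in 500-base windows as 2 × depth / median nuclear depth to distinguish copy-neutral changes from chromosome loss. Blocks absent from controls, especially with a common haplotype, suggest selection.

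If heterozygosity is intact and nothing else looks suspect, write "dispensable under the conditions tested". If both nulls have large blocks, claim only survival in that background. Then test cold sensitivity against each null's own add-back, and test essentiality by repressing a covering copy in a verified heterozygous strain, sequencing whatever survives.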